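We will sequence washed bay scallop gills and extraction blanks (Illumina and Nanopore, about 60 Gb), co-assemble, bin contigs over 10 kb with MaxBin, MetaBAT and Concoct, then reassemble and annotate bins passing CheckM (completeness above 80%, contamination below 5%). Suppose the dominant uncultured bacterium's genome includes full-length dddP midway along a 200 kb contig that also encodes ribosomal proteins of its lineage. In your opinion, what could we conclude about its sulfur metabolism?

The first thing I would trace is whose DNA this is. Washed gills still yield scallop DNA and some from seawater or food microbes, including possible dddP carriers, and extraction blanks only reveal laboratory contamination. Binning could put one of their contigs in your genome without CheckM noticing. Here, though, dddP sits midway along 200 kb that also encodes ribosomal proteins of the right lineage, so its ownership does not depend on binning. An error would require a chimeric assembly, which is unlikely for the dominant organism with both long and short reads. Even coverage and Nanopore reads spanning the gene and its flanks would confirm the linkage from data you already have.

Next, the sequence becomes an annotation. DddP belongs to the M24 peptidase family, so a weak match could be an ordinary peptidase. That is a small concern if the full-length protein groups with characterized DddP enzymes and retains their metal-binding residues.

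Finally, there is the sulfur itself. DddP cleaves dimethylsulfoniopropionate (DMSP), plausibly supplied by the scallop's algal diet, into acrylate and dimethyl sulfide (DMS). The carbon stays in acrylate, while the sulfur leaves in volatile DMS, which may simply diffuse away. Retaining that sulfur or gaining energy from it would require other pathways.

You could therefore conclude that this bacterium has the genetic potential to cleave DMSP and release DMS. The gene alone does not establish sulfur assimilation, sulfur oxidation or benefit to the host. Showing activity in the gill would take dddP expression together with DMSP-dependent DMS production.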